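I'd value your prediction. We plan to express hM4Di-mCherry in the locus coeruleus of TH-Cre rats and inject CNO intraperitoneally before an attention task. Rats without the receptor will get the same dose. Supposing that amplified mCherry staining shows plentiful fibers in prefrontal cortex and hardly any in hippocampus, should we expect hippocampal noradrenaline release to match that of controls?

Most people would ask about CNO's conversion to clozapine, but your equally dosed controls account for that. The weaker link is inferring that a cell doesn't go somewhere because a protein it makes isn't seen there. Tagged proteins can be scarce in perfectly functional branches. If your hippocampal axons are like that, inhibiting their parent cells could lower release, and you would wrongly assign the whole behavioral effect to cortex.

In mouse ventral tegmental neurons, this fusion can reveal less axonal territory than unfused mCherry despite amplification, probably owing to how it is transported. For rat locus coeruleus that is only a suspicion, but it prevents me from predicting normal release.

Co-express a distinguishable cell-filling reporter, confirm that it labels the same somata, and compare the two labels in hippocampus. Fibers carrying only the fill would mark outputs at risk. Before describing the hippocampus as spared, measure noradrenaline there under both CNO and vehicle.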